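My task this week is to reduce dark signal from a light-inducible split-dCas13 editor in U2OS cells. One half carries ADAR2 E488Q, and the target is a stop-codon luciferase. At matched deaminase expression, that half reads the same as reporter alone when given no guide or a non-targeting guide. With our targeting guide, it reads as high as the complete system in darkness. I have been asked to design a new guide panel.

Guide redesign disappoints when an overexpressed hyperactive deaminase repairs the reporter unaided, and then I would compare deaminase variants first. That would show up as signal from the deaminase half without a guide. Here those wells sit at baseline, and the entire leak appears when the targeting guide goes in. The guide is therefore the right thing to change. I'll keep E488Q, tile spacer lengths and mismatch positions, and test every design in light and darkness. I'll pick the highest light-to-dark ratio that still gives enough editing.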